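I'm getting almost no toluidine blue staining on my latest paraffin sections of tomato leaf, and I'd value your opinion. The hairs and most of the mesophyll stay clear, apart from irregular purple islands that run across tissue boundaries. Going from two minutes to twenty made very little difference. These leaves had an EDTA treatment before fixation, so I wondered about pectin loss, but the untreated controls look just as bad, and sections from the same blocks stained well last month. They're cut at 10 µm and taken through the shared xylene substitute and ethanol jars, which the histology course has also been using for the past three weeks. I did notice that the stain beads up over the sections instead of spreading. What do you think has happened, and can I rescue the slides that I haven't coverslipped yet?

This is almost certainly incomplete dewaxing, and your slides should be recoverable. Residual paraffin makes the stain bead up and lets it in only where the wax has cleared, hence islands that ignore tissue boundaries. Three weeks of class use has probably loaded the xylene substitute with wax or contaminated it with alcohol or water. Pectin loss doesn't fit, given the equally bad controls and last month's good results.

Set up your own jars of fresh clearant and fresh ethanols, since the shared alcohols will be contaminated too. Rinse the slides in water and take them through 70%, 95% and two changes of absolute ethanol, about two minutes each, because clearant can't work on wet sections. Give them three changes of substitute, ten minutes each with occasional agitation, or two five-minute changes of xylene in the hood. Then go back through two changes of absolute ethanol, 95%, 70% and water. Unstained slides that are thoroughly dry can go straight into the clearant.

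Try one slide first and watch the final rinse. Water should form a smooth film over the section. If it does, stain for your usual two minutes. The ethanol should remove most of the old dye, so the islands are unlikely to persist. If water still beads, dehydrate again and clear for longer, preferably in real xylene, as substitutes work more slowly and tolerate less water. Handle the slides gently, since the extra processing can lift sections. If any look loose, dry them flat overnight at 37 to 40 °C before starting.

For confirmation, run two spare sections from one block side by side, one through the shared jars and one through the fresh series. The blocks themselves should be fine, so you can recut anything you lose. Even slides coverslipped with a resin mountant can usually be rescued by soaking the coverslips off in xylene. Do tell whoever runs the course, as their slides are probably suffering too.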